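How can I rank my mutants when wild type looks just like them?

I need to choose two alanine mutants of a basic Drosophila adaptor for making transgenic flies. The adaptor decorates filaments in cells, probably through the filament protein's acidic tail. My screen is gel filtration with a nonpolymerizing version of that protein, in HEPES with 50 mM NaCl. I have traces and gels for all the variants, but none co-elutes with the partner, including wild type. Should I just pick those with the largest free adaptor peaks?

No, because those peaks may mainly reflect how little each variant sticks to the resin. You need wild type to bind before you can rank anything.

Your 50 mM sounds low, but it can mask a charge-based contact enough for the column to strip the partners apart. Binding that works in cells may require 5 mM here and mostly disappear by 10 mM.

Use 20 mM HEPES, 5 mM NaCl, pH 7.2 for dialysis of both partners, mixing and elution. Chill them together on ice for five minutes, with the smaller at twofold molar excess, and make sure nothing has precipitated. Score co-elution on gels beside single-protein controls. Let unbound adaptor adsorb, then clear it with high salt and re-equilibrate.

These salt values have only one protein pair behind them, so increase NaCl in small increments and screen where wild type still holds. Confirm your weakest binders by microscale thermophoresis in the same buffer supplemented with 0.05% Tween 20, which removes resin effects. Low salt can also create irrelevant contacts, so the flies remain the biological test.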